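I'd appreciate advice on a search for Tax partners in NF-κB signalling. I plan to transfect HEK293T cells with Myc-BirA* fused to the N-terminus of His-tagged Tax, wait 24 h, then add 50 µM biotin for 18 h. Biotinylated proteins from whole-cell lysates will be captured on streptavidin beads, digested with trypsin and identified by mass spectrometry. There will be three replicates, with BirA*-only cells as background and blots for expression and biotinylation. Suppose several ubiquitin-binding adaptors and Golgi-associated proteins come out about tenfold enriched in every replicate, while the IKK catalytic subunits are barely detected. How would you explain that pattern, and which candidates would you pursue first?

Let's begin with what BioID needs. It was developed on a stable nuclear lamina protein, and it relies on a bait that tolerates fusion and stays near its neighbours long enough to label accessible lysines within roughly 10 nm. Tax shuttles between compartments, but it also concentrates in persistent signalling assemblies near the Golgi, which suit an 18-hour labelling period.

Could the 35 kDa ligase misplace or disable Tax? To explain our result, it would have to create a convincing false neighbourhood, perhaps aggregates that attract ubiquitin receptors. However, Tax generally tolerates N-terminal fusions, and both Golgi association and binding to ubiquitin adaptors are established properties of functional Tax. Aggregation alone would more likely give us a list dominated by chaperones and proteasome components. We can confirm activity with an NF-κB reporter during follow-up, but this pattern gives us little reason to blame the tag.

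Does weak IKK detection mean the kinases are absent? Tax recruits them mainly through NEMO, an elongated scaffold, and through ubiquitin chains. That can put IKKα and IKKβ beyond efficient labelling range, and only a small fraction of overexpressed Tax need be engaged with them. Since we capture biotinylated proteins under stringent conditions, indirect partners need not come along. A weak kinase signal is therefore quite compatible with active signalling.

We would read the pattern as ubiquitinated Tax sitting in an adaptor-rich, Golgi-associated platform, with the catalytic subunits recruited indirectly or briefly. We should pursue the ubiquitin-binding adaptors first. If present, NEMO, optineurin and TAX1BP1 serve as benchmarks, while p62/SQSTM1 or less characterised adaptors are the best candidates for new work. We would test their association by co-immunoprecipitation, then ask whether depletion reduces Tax-driven IKK phosphorylation and reporter activity at matched Tax levels. The Golgi proteins come second, since many may simply share the location.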